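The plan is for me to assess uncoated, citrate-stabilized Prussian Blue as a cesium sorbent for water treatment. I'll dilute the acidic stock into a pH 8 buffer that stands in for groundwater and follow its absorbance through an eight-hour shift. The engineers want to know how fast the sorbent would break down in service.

A quick percentage against stock in water could tell the engineers that sorbent was destroyed when only its color had changed. In pH 7.4 phosphate, albumin-coated 40 nm cubes shed about a fifth of their peak absorbance in seconds through a reversible acid-base process. For bare particles in my buffer, both the size of any jump and its reversibility are unsettled.

My best starting point is to measure at 690 nm the instant the buffer and stock are mixed, maintain pH 8, and work out 100 × later reading / initial buffer reading. Citrate-only particles fade much faster than well-coated ones, so I'll mix at the instrument.

To check the opening minutes, I'll run spectra of equally diluted water and buffer samples right away and for five minutes. I'll also acidify a fresh buffered portion to match the water sample's pH and correct for dilution. Whatever fails to return might be real early damage.

The engineers will get a decay curve anchored to the first buffer reading, with any unrecovered initial drop listed beside it.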